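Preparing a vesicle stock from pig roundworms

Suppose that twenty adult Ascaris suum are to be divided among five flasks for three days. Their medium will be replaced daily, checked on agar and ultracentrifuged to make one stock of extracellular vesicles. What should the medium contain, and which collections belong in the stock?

These cultures need ciprofloxacin to keep out mycoplasma, although the requirement has been reported only in passing. Mycoplasma have no wall for penicillin to damage and often withstand streptomycin. They escape routine plating and endotoxin tests, and they pellet with vesicles.

Wash and culture the worms with ciprofloxacin, penicillin, streptomycin and amphotericin B together. Check every day's medium with a mycoplasma luminescence assay as well as agar. If the assay is positive, withhold that collection, confirm by PCR, restart with fresh worms on all four drugs and retest. Build the stock only from collections that pass both checks.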